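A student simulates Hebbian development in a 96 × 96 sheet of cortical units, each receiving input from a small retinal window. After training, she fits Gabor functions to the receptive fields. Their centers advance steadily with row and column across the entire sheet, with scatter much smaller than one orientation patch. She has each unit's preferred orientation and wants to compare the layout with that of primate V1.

Question 1. Most people would first color the sheet by orientation and analyze its domains. Is that appropriate here?

Answer. Yes, it is. That approach misleads when a model lacks smooth global retinotopy. In topographic ICA, for example, widely separated grid clusters can respond to one image location with orthogonal preferences, so clustering has to be tested at the receptive-field centers. This student's fitted centers follow row and column everywhere, with little scatter. A domain on her sheet is therefore also a domain in visual space, and she can work directly on the sheet.

Question 2. How should she measure the domains and pinwheels?

Answer. She first displays each preferred orientation θ on a cyclic color scale, so that 0° and 180° look alike. Next she forms z = exp(2iθ) at each unit, subtracts the mean, and computes the two-dimensional power spectrum. She averages this over direction and finds the peak frequency in cycles per grid step. Its reciprocal is the domain spacing, Λ.

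She then travels around every square of four adjacent units, adding the orientation differences after wrapping each into the range from −90° to 90°. A total of +180° or −180° marks a pinwheel. Finally, she counts the N pinwheels in an area A, measured in squared grid steps, and calculates the density NΛ²/A. She leaves out any border strip distorted by the sheet's edges.

Question 3. What should she compare with the animal maps, and what may she conclude?

Answer. She should check whether orientation changes smoothly between pinwheels, whether domains repeat at a characteristic spacing, and whether the density matches that of primate maps processed in the same way. Because the density is dimensionless, she need not convert grid steps to millimeters. Repeating the simulation with new random seeds shows how much it varies. Agreement would support a primate-like layout on these measures.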